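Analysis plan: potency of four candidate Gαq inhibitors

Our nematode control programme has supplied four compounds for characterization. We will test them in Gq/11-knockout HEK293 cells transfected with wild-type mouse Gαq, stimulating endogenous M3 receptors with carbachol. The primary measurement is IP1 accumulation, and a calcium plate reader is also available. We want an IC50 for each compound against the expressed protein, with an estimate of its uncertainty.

A nematode Gαq can be silent in these cells unless RIC-8A and extra M3 are supplied together, even when neither helps alone. The protein expressed here is mouse Gαq, which needs neither addition. We will therefore use the ordinary transfection and endogenous receptors. Because experience with this system differs among laboratories, we will check our own response before testing compounds.

1. We will transfect 2.8 million cells per 10 cm dish with 3 µg mouse Gαq and 5 µg empty vector, using 24 µg polyethylenimine. Control dishes will receive 8 µg empty vector.

2. After 48 hours, we will dispense 50,000 cells per well into a 384-well plate. We will stimulate them for 40 minutes at 37 °C in LiCl buffer, titrating carbachol up to 100 µM.

3. We will convert readings to IP1 concentrations using the standard curve, then subtract unstimulated from stimulated values.

4. We will proceed if the response increases with dose and exceeds the vector control across three independent transfections. If it is flat, we will examine reagents, expression and localization.

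5. We will select a submaximal carbachol concentration that gives a clear response on our curve, and hold it constant for all compounds.

6. We will preincubate cells with a dilution series of each compound, keeping solvent concentration equal. Percent inhibition will be 100 × (1 − response with compound / response with solvent).

7. We will fit a four-parameter logistic curve for each of three independent transfections and report the geometric mean IC50 with its 95% confidence interval. Where inhibition never reaches half, we will report the IC50 as above the highest concentration tested.

8. We will confirm inhibition by calcium mobilization. Potencies will be reported separately for each assay, with the agonist dose, and will apply to mouse Gαq only.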